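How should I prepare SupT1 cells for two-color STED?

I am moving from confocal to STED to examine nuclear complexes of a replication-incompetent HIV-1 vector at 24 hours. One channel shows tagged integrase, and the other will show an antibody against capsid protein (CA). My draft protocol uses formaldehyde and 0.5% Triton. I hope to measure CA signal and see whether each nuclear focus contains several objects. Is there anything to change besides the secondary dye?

Yes, you need to add both a PF74 pulse and methanol extraction. Nuclear capsids wear a layer of CPSF6 that keeps antibodies away, and finer resolution cannot recover a label that never bound. Your draft would make them look uncoated. Protocols using just one treatment work in HeLa-derived cells but fall short in SupT1 and primary CD4+ T cells.

Prepare the samples this way:

1. At 22 hours, put live cells in 15 µM PF74 at 37°C for 2 hours to compete away CPSF6. Run DMSO in parallel.
2. Settle them onto coated coverslips, still in drug.
3. Fix with 4% formaldehyde for 15 minutes and rinse.
4. Cover with ice-cold methanol for 10 minutes.
5. Rinse in PBS, block and stain.

Before using STED time, inspect coverslips given both treatments, either one, or none. Look for a surviving integrase signal, loss of CPSF6 from nuclear foci after PF74, and unaltered CA brightness outside the nucleus. Judge success by nuclear CA itself, which can stay inaccessible after CPSF6 has gone. The double requirement is established only for SupT1 and activated primary CD4+ T cells, so redo this check for macrophages or anything else.

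For quantification, draw 3D masks from integrase so that unstained complexes count. Normalize each mean CA intensity to the average of glass-bound virions on the identically stained DMSO coverslip. A capsid at the envelope should give roughly 0.5, as it contains half the virion's CA. Unresolved nuclear clusters can exceed 1, and intensity alone says nothing definite about individual capsids.

Be especially careful with the shapes you resolve. PF74 can open capsids, uncover viral DNA and send complexes out of speckles, so find the minimum effective exposure. Tally foci per nucleus against DMSO too, because labs disagree over whether the drug eliminates them. Claims about native arrangement, integrity, DNA exposure or CPSF6 binding require PF74-free samples.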